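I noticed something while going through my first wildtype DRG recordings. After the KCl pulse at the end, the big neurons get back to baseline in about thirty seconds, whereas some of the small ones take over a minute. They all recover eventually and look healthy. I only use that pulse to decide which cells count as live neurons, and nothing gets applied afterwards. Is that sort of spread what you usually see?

Yes, that spread is normal in DRG cultures, and it doesn't affect how you're using the pulse. Large neurons often have smaller calcium transients that clear quickly, while many small neurons reach a higher peak and take a minute or several to come back. They differ in their calcium channels, buffering and clearance, and after a big load the mitochondria release stored calcium slowly, which can give the trace a shoulder or long tail. Since your cells all recover and nothing follows the KCl, there is no reason to change the protocol.

For deciding which cells are live neurons, score the rise and leave recovery time out of it, because requiring a return to baseline within a fixed window would selectively discard small neurons, many of them nociceptors. A prompt increase of at least 20% over the preceding baseline, clearly above the noise, is a reasonable starting rule. Check it against a few traces from large cells, whose smaller responses are the easiest to miss, and then keep it the same across all your groups.

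If you apply agonists earlier in the run, measure the KCl response from the ten seconds or so just before the pulse. A neuron that is still elevated after a strong stimulus such as capsaicin may show little further rise, so look over any cells that respond to an agonist but fail the KCl test before dropping them. Decide now how you'll treat those, and save soma diameter with each trace so you can check that exclusions aren't falling on one size class.

You can also stop recording once the KCl peak has clearly passed, which saves a little time per coverslip. The slow tail would only matter if you later added a stimulus after KCl, in which case allow about three to five minutes of washout and confirm that the small cells are back at baseline first.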